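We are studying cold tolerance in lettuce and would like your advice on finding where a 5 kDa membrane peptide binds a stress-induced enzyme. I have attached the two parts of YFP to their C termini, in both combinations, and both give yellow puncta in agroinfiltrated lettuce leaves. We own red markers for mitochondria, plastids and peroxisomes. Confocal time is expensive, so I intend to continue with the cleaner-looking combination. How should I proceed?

Puncta like these appear when the fusions meet and their fragments assemble into YFP. At roughly 18 and 9 kDa, both fragments exceed your peptide, and either can cover a targeting signal. Your combinations may therefore occupy different organelles, and neither appearance nor tag size tells you which to trust. Spend your microscope time on the first step before anything else.

1. Image both combinations with every marker. That means six mixes, with negative and single-fluorophore controls in addition. Compare them side by side.

2. Begin with the three strains at OD600 0.1 each and view live tissue after three days. Then titrate, because higher expression can add compartments or produce aggregates. The suitable range depends on the construct.

3. Quantify each combination separately in three experiments. Calculate Pearson and thresholded Manders coefficients for about ten regions, testing significance by Costes randomization. Record time-lapse series to distinguish sustained co-movement from brief encounters. Draw line profiles, where YFP extending beyond an internal marker suggests the outer membrane.

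4. Move the tags to the N terminus, especially on the peptide. Look for basic residues flanking its transmembrane segment, as these may guide targeting. If puncta remain unidentified, add endoplasmic reticulum and Golgi markers.

5. Express each protein alone with a full-length fluorescent tag. A location seen only with the partner suggests recruitment, although reassembled YFP is effectively irreversible and can trap complexes.

6. Report all configurations if they conflict. Mutate or delete the suspected signal while tagging the opposite end. Loss of the same compartment supports masking by the tag. Seek confirmation with untagged protein, for instance by immunolocalization, and never rule out an organelle from one configuration.

The evidence for this problem is narrow, and its frequency is unknown. These comparisons will help show whether your lettuce proteins are affected.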